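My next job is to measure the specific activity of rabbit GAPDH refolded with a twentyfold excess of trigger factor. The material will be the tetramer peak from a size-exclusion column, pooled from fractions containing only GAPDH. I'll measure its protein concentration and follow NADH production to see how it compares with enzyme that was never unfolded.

Most people would take the initial rate, so is there any reason I shouldn't? That reading misleads when a refolding mixture goes straight into the assay with trigger factor still holding largely folded monomers, because activity then lags while they assemble. My pool will already consist of tetramers, separated from the chaperone, so there is no assembly to wait for. I'll fit the initial linear slope, convert it to micromoles of NADH per minute per milligram, and compare it directly with the native enzyme.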